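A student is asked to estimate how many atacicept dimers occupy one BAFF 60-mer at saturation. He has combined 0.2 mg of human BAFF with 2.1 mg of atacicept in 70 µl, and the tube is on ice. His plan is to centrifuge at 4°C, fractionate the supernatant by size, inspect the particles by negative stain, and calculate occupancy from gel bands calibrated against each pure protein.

This complex is poorly soluble on ice but dissolves at room temperature.

1. Where will it be after his spin? Nearly all will be pelleted, so the supernatant's bands would mostly report unbound receptor.

2. Does the pellet prove irreversible crosslinking? No, because warming releases intact, coated particles. Chilling and rewarming an aliquot tests reversibility in his sample.

3. What should he quantify? He should dissolve the pellet in room-temperature buffer, run size exclusion at that temperature, and measure both proteins in the early peak after confirming separate, coated particles by microscopy.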